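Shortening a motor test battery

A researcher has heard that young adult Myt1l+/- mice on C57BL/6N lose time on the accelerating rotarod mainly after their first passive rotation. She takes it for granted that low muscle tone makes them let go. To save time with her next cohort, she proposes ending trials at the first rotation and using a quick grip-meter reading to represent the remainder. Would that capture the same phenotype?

Replacing a slow measurement with a quick proxy is common practice, but here it depends on an unproven cause. These mice do fall sooner and ride fewer turns, probably through reduced ability or motivation to stay on. Low tone is only one candidate, alongside greater weight and poor balance after a rotation. The shortcut could therefore return normal grip readings and similar rotarod times while discarding the very period in which the genotypes differ.

The whole trial is needed. Record when the first complete passive rotation occurs, leave the animal in place, and count turns until it falls or 300 seconds elapse. Record that time too, and use it for both endpoints in trials marked as having no rotation. Compare the genotypes on each, describing the early phase as unaffected only if its confidence interval rules out a meaningful deficit. Include a second day, when the Myt1l gap is clearer.

Explanation comes next. If the late gap disappears among mice of the same sex and similar weight, suspect weight. If it survives, add both grip and beam-walking tests to the full-length rotarod trials.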